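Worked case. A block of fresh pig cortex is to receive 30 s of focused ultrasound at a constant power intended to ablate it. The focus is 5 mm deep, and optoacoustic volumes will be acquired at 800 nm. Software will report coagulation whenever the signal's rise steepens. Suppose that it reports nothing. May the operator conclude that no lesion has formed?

The detector watches for one direction of change in a signal that is a product of several factors. When a process alters more than one factor, the net direction cannot be assumed. Here heating improves the conversion of light to sound, while coagulation raises scattering and probably reduces the light available at the focus. A lesion could thus form without any steepening, and a repeat exposure would enlarge it needlessly.

The conclusion is unsafe. In brain near 780 nm, coagulation can appear as a downturn during heating, although the evidence is mixed and this preparation needs its own check. Average baseline-normalised signals in 0.5 mm shells about the focus, and fit a saturating exponential to the sonication period. Flag shells whose rise exceeds noise and is then interrupted, with R² below 0.95 as a starting cutoff. Compare them with histology before adopting either detection rule.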